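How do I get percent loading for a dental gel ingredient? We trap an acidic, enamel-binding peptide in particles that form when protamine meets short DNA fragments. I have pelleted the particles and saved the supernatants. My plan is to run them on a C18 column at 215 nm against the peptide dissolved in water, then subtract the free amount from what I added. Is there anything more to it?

Yes, add protamine to both the standards and the separated supernatants. An acidic peptide can partly stay in the HPLC and emerge in the next injection, especially when protamine is scarce. Your water standards contain none, so they may lose more than your samples, making free peptide look high and loading low. A stronger gradient may not cure this.

Make at least four standard levels in independent duplicates. Mix 190 µL of every standard or supernatant with 10 µL of 1.5 mg/mL protamine, which adds 75 µg/mL. The mixtures must stay clear, and protamine must separate from your peptide on the column. Calibrate with pre-spike concentrations, then use loading (%) = 100 × (1 − free/applied concentration).

Evidence for this dose is thin, so test it. Inject your top standard with and without protamine, following each with a protamine-only blank. The blank after the spiked one should be essentially free of peptide. Peak area should also hold steady up to your highest expected total protamine. If either test fails, try more. Finally, check recovery of peptide added to a real supernatant.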